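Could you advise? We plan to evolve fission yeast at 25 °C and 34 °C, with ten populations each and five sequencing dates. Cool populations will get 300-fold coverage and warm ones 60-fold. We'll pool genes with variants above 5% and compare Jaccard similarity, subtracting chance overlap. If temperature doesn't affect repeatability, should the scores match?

Your groups differ in how well they're observed, and observation quality can leak into a score. When people classify briefly flashed symbols, a rule that groups the hardest to see can win, probably because seeing nothing hints at the answer.

At 60-fold coverage, a handful of reads clears 5%. I suspect more sporadic calls there, adding unshared genes and making warm populations look less parallel.

Your threshold lets these through, and chance subtraction hardly changes anything. For each mutation, count the dates on which it appears, and only then collapse to genes. Check whether transient-only genes are commoner at low coverage. Run the comparison with and without mutations seen once, permuting population labels, and report both. If the warm populations have more transients and the gap fades without them, they probably caused it.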